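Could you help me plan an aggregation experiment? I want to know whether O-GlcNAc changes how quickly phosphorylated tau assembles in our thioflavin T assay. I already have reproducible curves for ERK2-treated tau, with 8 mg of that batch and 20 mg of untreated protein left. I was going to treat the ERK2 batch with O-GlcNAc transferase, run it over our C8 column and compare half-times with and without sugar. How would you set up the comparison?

Start from your untreated protein, because low sugar occupancy could hide an effect on aggregation. Once tau is phosphorylated, C8 no longer detectably enriches its glycosylated forms, and all you gain is a modest boost in sugar transfer.

Glycosylate, collect narrow C8 fractions and keep those with the largest mass gain, counting 203 Da per GlcNAc. Reglycosylate and refractionate the rest. Then treat the enriched pool and a mock-glycosylated control with ERK2 side by side. Expect similar phosphate totals, but verify them before comparing half-times, and remember that sites near the sugar may differ.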